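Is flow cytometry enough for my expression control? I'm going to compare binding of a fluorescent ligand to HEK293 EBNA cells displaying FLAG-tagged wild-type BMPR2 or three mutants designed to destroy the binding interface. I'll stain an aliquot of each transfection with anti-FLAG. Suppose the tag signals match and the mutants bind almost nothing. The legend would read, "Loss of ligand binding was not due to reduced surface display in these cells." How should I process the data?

Yes, it is enough. You want to know how much receptor is on the cells used for binding, and you are measuring it on aliquots of those very cells.

Results from a production line become a problem when someone uses them to declare a variant normal. A receptor can be displayed well and seem to signal there, yet fail a reporter assay in another line. Your legend declares nothing normal and confines itself to "these cells". HEK293 EBNA is also a suitable host for detecting severe binding defects, so carry on in the ordinary way.

1. Harvest wild type, mutants and empty-vector cells together, using a gentle, enzyme-free method. Split each sample between tag staining and ligand binding.

2. Stain intact cells in the cold, without permeabilising them, so that the antibody reports the extracellular tag at the surface. Keep cell numbers, antibody concentration and washes equal.

3. Acquire all samples with the same instrument settings, and gate on live single cells. Set the FLAG-positive boundary using the stained empty-vector sample.

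4. Record both the percentage of positive cells and their median fluorescence. The first mainly reflects how many cells were transfected, and the second reflects how much receptor those cells display.

5. Subtract the empty-vector median and express display as (mutant − empty vector)/(wild type − empty vector), using controls from the same day.

6. For the ligand aliquots, subtract the empty-vector signal and scale to wild type in the same way. Use the mean of all live single cells here, since a mutant that binds nothing has no positive population to gate.

7. Plot display next to binding for each construct, showing each independent transfection as a point, and include representative histograms.

If display is comparable and binding is near background, as you suppose, conclude that the mutants reach the surface of these cells but bind ligand poorly. Use the legend as written.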